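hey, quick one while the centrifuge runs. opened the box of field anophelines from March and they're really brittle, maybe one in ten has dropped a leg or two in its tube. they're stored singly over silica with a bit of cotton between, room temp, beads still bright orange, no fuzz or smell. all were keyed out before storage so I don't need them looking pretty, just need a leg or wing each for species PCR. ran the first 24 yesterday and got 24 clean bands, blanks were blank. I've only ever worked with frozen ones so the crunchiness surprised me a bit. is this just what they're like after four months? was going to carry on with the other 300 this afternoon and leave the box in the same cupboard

Yes, that's just what silica dried mosquitoes are like, and a few dropped legs are normal. Dryness is what preserves the DNA, and 24 clean bands with clean blanks shows it's working. Carry on with the 300 and keep the box in the same cupboard.

A few things make crunchy ones easier:

- Use a dropped leg where there is one, since single storage tells you whose it is.
- Tap tubes down before opening and work over white paper, as dry legs jump with static.
- Clean forceps between specimens, and pick up stubborn legs with a fresh tip dampened in extraction buffer.

Recap promptly, and swap the beads if they lose their orange colour.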